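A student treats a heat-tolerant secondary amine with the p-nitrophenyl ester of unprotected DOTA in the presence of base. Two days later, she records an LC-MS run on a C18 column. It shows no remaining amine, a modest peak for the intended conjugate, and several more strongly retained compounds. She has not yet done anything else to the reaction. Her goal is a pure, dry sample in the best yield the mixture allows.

**Question 1. What should she establish before separating the mixture, and why?**

She should find out whether the retained compounds are conjugate with extra p-nitrophenyl groups, presumably esters of the chelator's remaining acids. She calculates M = amine + 386.18 + 121.02n for n = 0, 1, 2 and 3, and searches for each mass. Neighboring doubly charged ions differ by 60.5. Any species with n above zero can be turned into product, so separating now would needlessly lose it. Why these adducts form is unknown, and reagent batches may differ. If she finds none, she proceeds directly to purification.

**Question 2. She finds the series. How does she recover that material?**

The decisive step is to stir the reaction at 70 °C for 3 hours, which strips off the extra groups. She does this before removing solvent or adding acid, because cleavage should be slower without base. Any doubt about stability calls for a small test portion first, and an antibody could not be treated this way.

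She then cools a sample and reruns it, expecting the adducts to vanish and the conjugate peak to enlarge. Free p-nitrophenol tells her little, since leftover reagent releases it too. Lingering adducts call for further heating, checked every hour and halted if degradation appears. A little water might help a very dry mixture, but this is untested and belongs in an aliquot first.

**Question 3. How does she finish, and how much should she expect to gain?**

She cools the flask, evaporates the solvent and runs C18 HPLC with water/acetonitrile and 0.1% TFA, locating p-nitrophenol at 317 nm. She combines and freeze-dries fractions that reach 95% purity and contain neither adducts nor metal complexes. No typical gain has been established. Her original adduct peak areas give a rough estimate, although nitrophenyl absorbance makes them overstate the amount.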